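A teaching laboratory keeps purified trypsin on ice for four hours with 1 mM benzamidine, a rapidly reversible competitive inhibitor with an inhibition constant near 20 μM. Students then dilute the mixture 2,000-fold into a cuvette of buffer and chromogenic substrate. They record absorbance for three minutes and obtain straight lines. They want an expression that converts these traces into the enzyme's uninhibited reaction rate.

Adding a recovery lag here would correct for something absent. Such lags matter in cells, where changing the medium may leave synthesis suppressed. This enzyme is free in solution, so dilution fixes the inhibitor concentration at 1,000/2,000 = 0.5 μM.

Competition leaves a relative rate of at least 1/(1 + 0.5/20), or about 98%. Product therefore accumulates as P = vt at essentially the uninhibited rate. Since absorbance rises by εlP, with extinction coefficient ε and path length l, use the usual expression: v = blank-corrected slope/(εl).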